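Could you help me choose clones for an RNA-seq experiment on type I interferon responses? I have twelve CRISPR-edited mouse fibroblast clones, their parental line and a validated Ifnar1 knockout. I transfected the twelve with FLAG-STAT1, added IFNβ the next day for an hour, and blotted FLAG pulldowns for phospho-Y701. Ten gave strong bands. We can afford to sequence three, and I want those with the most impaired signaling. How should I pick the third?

Rescreen all twelve clones without transfection, blotting endogenous STAT1, before you choose any. Overexpressed STAT1 can acquire Y701 phosphorylation without a working interferon receptor, so your ten positives could include badly impaired clones. The pulldown retains that background because FLAG-STAT1 itself carries it.

1. Plate each clone, the parent and the knockout in paired wells. Give one well IFNβ for an hour and leave its partner untreated.
2. Probe the lysates for phospho-Y701 and total STAT1. Expect a clear response in the parent and none in the knockout.
3. Divide phospho by total in each lane, then divide treated by untreated. If resting bands are too faint to quantify, compare treated ratios with the parent's.
4. Repeat, and sequence the three consistently weakest responders.

To find out whether your first screen was usable, transfect the parent and knockout as before and test both with and without IFNβ. A knockout band cannot come from secreted type I interferon. Evidence for this background is limited, and some systems lack it, but your existing lanes cannot rule it out.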